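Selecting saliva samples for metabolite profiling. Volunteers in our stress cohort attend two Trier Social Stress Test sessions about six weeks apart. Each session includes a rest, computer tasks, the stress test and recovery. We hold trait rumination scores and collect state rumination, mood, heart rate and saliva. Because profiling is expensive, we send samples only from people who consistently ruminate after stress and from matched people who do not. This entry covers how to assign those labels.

Do not simply require a rise over the resting score at both sessions. Among high trait ruminators, reliable increases can shrink from roughly 40% to a few percent on repetition, so that rule could leave almost no samples.

1. Obtain rumination ratings after matched rests before and after stress, and also immediately before the stressor. Scores can fall during the computer tasks and mask a later rise. Retain the resting baseline, since the added rating does not follow rest.

2. Calculate (post − pre) / (SD × √(2 × (1 − r))) from each baseline. SD is the baseline standard deviation and r is scale reliability. Use the same denominator across sessions so that labels are comparable.

3. Mark values above 1.96 as increased, below −1.96 as decreased and the rest as unchanged. Two categories would conceal the third or so of high ruminators who may end session two below their resting score. Do not label them resilient, because their fall may precede the stressor.

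4. Tabulate by session, trait group and baseline. Error alone puts about 2.5% in each tail, so a handful of responders may be noise. Never substitute heart rate, stress or negative affect, which can rise without rumination.

5. Compare baselines between sessions. A higher second baseline suggests that anticipation contributes to decreases.

6. Plot raw scores by session, and model order if treatments were given. A treatment difference that changes sign with order points to a session effect.

7. If session two shows near-chance increases and no mean rise from either baseline, select on session one and recalculate power. Describe the labels as first-exposure responses, since consistency has not been shown.

8. When budgeting new cohorts, allow for zero or negative mean change on repetition, and prefer one exposure for treatment comparisons. Pilot both sessions for patients or altered protocols, because these expectations come from one laboratory's healthy, mostly young women.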